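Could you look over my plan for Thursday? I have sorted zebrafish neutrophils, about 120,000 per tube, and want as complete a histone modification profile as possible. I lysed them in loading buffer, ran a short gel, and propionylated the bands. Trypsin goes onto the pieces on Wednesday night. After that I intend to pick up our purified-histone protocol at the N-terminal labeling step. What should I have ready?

Have a stronger labeling stock ready: 5% (v/v) phenyl isocyanate (PIC) in acetonitrile, made that morning in the hood because the vapor is toxic. The usual solution protocol, 1% for an hour, leaves part of a gel digest untagged and can cost you the faint marks. I wouldn't rely on simply waiting longer.

Pull the peptides out with 50% and then neat acetonitrile, without formic acid, which hampers the reaction. Evaporate to under 3 µl, top up to 9 µl with water, and buffer to pH 8.5 with 1 µl of 1 M triethylammonium bicarbonate. **Give each tube 3 µl of the 5% stock and 90 minutes at 37 °C.** Finish with 8 µl of 1% trifluoroacetic acid, then dilute the acetonitrile and desalt.

The recipe rests on one lab's experience, so put a spare band through first. Search it with N-terminal PIC (+119.0371 Da) set to variable. If abundant peptides still have large untagged peaks, look at your pH and reagent age before committing the neutrophils.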